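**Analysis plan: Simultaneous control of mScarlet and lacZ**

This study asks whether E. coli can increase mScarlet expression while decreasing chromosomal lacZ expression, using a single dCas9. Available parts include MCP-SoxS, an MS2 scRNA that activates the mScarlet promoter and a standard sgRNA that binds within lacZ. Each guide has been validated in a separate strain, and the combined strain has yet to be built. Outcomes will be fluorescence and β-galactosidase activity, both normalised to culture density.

**Constructs.** Before collecting data, we will transfer the lacZ spacer to the activator's MS2 scaffold. Separate validation does not predict joint performance, because a standard sgRNA can apparently monopolise dCas9, and the resulting loss of mScarlet could be mistaken for a consequence of silencing lacZ. Binding downstream of the promoter should preserve repression despite SoxS recruitment. Guide expression will be moderate and tightly controlled, with MCP-SoxS sufficient for both.

**Conditions.** Independent cultures will receive no induction, either guide or both. A parallel set will carry a non-targeting guide on the same scaffold in place of the lacZ guide.

**Primary check.** In the non-targeting set, we will divide background-corrected mScarlet with both guides induced by that with the activator alone. A ratio near one supports independence. A clearly lower ratio will prompt reduced repressor expression and remeasurement. Joint fold changes will be interpreted only after this check passes and lacZ repression is confirmed.

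**Uncertainty.** Evidence across laboratories is inconsistent, and the proposed affinity difference rests on qualitative modelling. We will therefore judge the design by these controls.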